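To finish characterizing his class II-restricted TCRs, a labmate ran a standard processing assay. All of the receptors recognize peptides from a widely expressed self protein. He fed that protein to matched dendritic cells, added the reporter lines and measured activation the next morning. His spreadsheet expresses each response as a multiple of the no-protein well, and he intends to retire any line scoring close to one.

A score near one can also mean that both wells were stimulated, since the dendritic cells may present their own supply of this protein. He should rerun no-protein and loaded wells with HLA blockade and a matched isotype, adding same-donor monocytes or PBMCs in parallel. Any line whose no-protein signal is high with isotype and falls with blockade should stay. The weaker presenters may still show its response to added antigen. Cross-reactivity and alloreactivity remain possible, so he should check other donors and knock down the protein before naming the source.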